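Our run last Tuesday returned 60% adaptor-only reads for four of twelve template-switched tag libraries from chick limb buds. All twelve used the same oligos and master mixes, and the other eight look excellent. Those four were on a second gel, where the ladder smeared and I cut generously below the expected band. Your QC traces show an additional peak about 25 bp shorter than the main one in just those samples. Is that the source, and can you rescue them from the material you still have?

Yes, that is very likely the source, and the chances of rescue are good. A product about 25 bp short is what you would expect from adaptors joined without a tag, and your lower cut would have included it. Short molecules also cluster preferentially, so a modest peak can account for 60% of reads. The eight good libraries argue against a reagent problem.

Provided enough of each library remains, I would rerun half on an 8% native polyacrylamide gel, with a fresh ladder, one of your good libraries as a marker and empty lanes between samples. We would cut only the upper band, since beads will not separate products this close cleanly. If recovery is low, four to six PCR cycles should be enough, followed by another trace to confirm that the short peak has gone before pooling.

If too little remains, the next option is to reamplify any saved ligation or pre-gel material. Alternatively, sequencing the four as they are, to about 2.5 times the intended depth, would make up the shortfall, although a gel is usually cheaper.

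Keep Tuesday's data, because the reads containing tags should be valid and can be merged after checking that the runs agree. Do check whether those four belong to one experimental group, and record the extra purification as a batch variable.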